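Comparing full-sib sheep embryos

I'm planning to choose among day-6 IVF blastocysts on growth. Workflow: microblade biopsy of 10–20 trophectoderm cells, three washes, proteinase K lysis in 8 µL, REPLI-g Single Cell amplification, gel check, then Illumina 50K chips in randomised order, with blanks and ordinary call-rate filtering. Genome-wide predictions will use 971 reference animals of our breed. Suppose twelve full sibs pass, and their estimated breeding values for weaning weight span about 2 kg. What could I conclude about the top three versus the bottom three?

Let's follow the cells from the blade. Some tear, and the rest spend a few minutes cooling and passing through washes. Their gene expression responds, but their inherited sequence stays the same. Lysis then releases roughly 10–20 copies of each parental allele, and, after the usual proteinase K inactivation, the polymerase starts copying.

Could an allele get lost along the way? With one cell, a single missed template turns a heterozygote into a homozygote. Here, we would need many copies to fail or be badly outcompeted. Poor biopsies can do that, but they generally also fail the call-rate filter. Among passing samples, we might expect errors of roughly a percent or two, scattered across a prediction that sums thousands of small effects. That could swap close neighbours, but would rarely move an embryo from top to bottom.

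Now our DNA has become a genotype, and we ask how well it predicts growth. Full sibs inherit different parental segments, which the chip can follow, but 971 reference animals estimate their effects only modestly well. With twelve roughly normal scores spanning 2 kg, the top and bottom trios should average about 1.4 kg apart. As a rough check, take a within-family genetic standard deviation of 1.3 kg and an accuracy of 0.3–0.4. The trios lie about 2.4 standard deviations apart on the score, so multiplying gives an expected true gap of 0.9–1.2 kg. Its uncertainty is also about 1 kg, so a reversal is possible, though clearly less likely.

We can conclude that the top three probably have higher average genetic merit for weaning weight, by roughly 1 kg, or 1.4 kg if the predictions are well calibrated. They are the sensible ones to transfer. Their advantage over random picks is about half that gap, and individual lamb weights will overlap considerably with sex, litter size and the recipient's milk.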